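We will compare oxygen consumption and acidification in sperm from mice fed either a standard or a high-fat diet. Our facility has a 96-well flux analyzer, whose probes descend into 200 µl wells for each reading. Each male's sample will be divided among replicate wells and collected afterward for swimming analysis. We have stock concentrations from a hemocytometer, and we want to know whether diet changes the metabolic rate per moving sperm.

Each rate arises when a probe traps a few microliters at the bottom of a well and follows the oxygen and pH there. Swimming sperm spread throughout the well, so only about 1% contribute. The million cells suitable for an attached assay would give little signal, while attachment would restrict the movement we want to study. We will therefore use a dense suspension and normalize to the trapped cells.

**Loading.** On an XFp, with its 2 µl chamber, about 8 × 10⁶ sperm per 200 µl gives stable rates because mixing restores oxygen between readings. That load is established for only one strain and model, so we will confirm our chamber volume and titrate around 40 × 10⁶/ml.

**Preparation.** After any capacitation, we will use wide-bore tips to dispense 80 µl at 100 × 10⁶/ml into uncoated wells, adjusting for the titration and reserving blanks. We will centrifuge at 1,300 × g for one minute in each orientation, remove the supernatant, and resuspend in 200 µl of modified Tyrode's medium (pH 7.4, 37°C, NaCl replacing HEPES and bicarbonate). Blanks will receive medium alone.

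**Acquisition.** After 12 minutes of equilibration, each cycle will comprise two minutes of mixing, one of waiting, and three of measurement. We will discard two cycles and average cycles three to six. Incomplete oxygen recovery will prompt longer mixing or fewer cells, and untreated wells will reveal drift.

**Corrections.** In wells not used for motility, we will measure and subtract the oxygen consumption remaining after rotenone plus antimycin A (1 µM each) and the acidification remaining after 50 mM 2-deoxyglucose. Respiratory CO₂ also contributes acid.

**Primary outcome.** We will mix each finished well, count 10 µl, and calculate:

Rate per sperm = corrected rate / (sperm per µl × chamber volume in µl).

Whole-well counts would understate this roughly a hundredfold, whereas settling would inflate it. Because post-run motility is unverified, we will compare recovered cells with time-matched aliquots.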